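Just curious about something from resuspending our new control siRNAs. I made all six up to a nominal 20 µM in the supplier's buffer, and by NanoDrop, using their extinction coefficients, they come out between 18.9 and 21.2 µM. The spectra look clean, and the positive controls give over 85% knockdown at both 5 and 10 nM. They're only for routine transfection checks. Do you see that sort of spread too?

Yes, that spread is entirely normal. Your readings are all within about 6% of nominal, which small differences in supplied yield, pipetting and the NanoDrop itself easily explain. A nominal 10 nM transfection will really be about 9.5 to 10.6 nM, and since your positive controls give over 85% knockdown even at half that dose, you have plenty of margin.

I'd label them all 20 µM and use them without adjusting the volumes. If you haven't already, split them into small aliquots in nuclease-free tubes and store them at -20 °C or below, so that one contaminated tube doesn't cost you the whole stock.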